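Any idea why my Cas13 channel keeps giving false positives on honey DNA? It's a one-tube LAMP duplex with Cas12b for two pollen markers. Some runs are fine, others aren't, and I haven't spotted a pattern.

My first bet is amplicon carryover, since it comes and goes between runs. If your blanks stay clean in the bad runs, though, suspect Cas12b cutting the RNA reporter.

1. Carryover usually hits blanks sporadically too. Use fresh aliquots, clean with 10% household bleach followed by water, and never open finished tubes near the setup area. Adding dUTP and thermolabile UDG helps against future carryover, but check that detection still works.

2. Activated Cas12b can cut RNA reporters, including mixed-base ones, though this doesn't affect every setup. It can look random because it depends on how much of the first pollen each honey contains. The false signal should follow a strong Cas12b rise. Lowering the Cas12b concentration may help, but if the test below confirms it, try a poly(U) reporter, which AapCas12b tends to spare, with HheCas13a, which prefers it. Verify HheCas13a's one-pot signal first, as it can be poor without primer and guide screening.

3. RNase from extracts or reagents tends to cause drift from the start. Repurify the DNA and add an inhibitor that tolerates your temperature. Check whether your extraction kit uses RNase A.

4. Nonspecific LAMP products can trigger Cas13, particularly if the guide overlaps a primer. Expect late, erratic curves. Move the guide off the primer sequences and set a time cutoff.

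5. The signal may be real, since honey often contains minor pollens or close relatives of your target. It should track the sample and be confirmed by PCR and sequencing.

To separate these in one run, test a problem extract in triplicate with the full mix, without the Cas13 guide, without either guide, and with reporter and buffer only. Include eight water blanks, an extraction blank and the Cas12b target alone as synthetic DNA, which should leave the Cas13 channel flat.

Signal with reporter and buffer only means RNase. Signal that survives removing the Cas13 guide but disappears without both implicates Cas12b. Signal needing the Cas13 guide points to carryover or primer artefacts if blanks rise, and to pollen if they don't.

Before running it, sort your old results by Cas12b signal and extraction batch, which may reveal the pattern. If cross-cleavage persists, run the markers in separate tubes.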